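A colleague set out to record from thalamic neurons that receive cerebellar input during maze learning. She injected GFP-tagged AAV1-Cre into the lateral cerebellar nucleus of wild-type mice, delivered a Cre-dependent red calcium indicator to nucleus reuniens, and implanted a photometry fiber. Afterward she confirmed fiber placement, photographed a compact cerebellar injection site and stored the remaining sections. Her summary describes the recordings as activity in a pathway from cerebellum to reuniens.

The histology does not yet support that description. The indicator reports from any transduced reuniens neuron that obtained Cre, whatever its source. Even a compact cerebellar injection can directly infect parabrachial neurons, which project to reuniens and can deliver Cre there. Photometry cannot tell the two sets of recipients apart.

She should retrieve the pontine sections and follow the superior cerebellar peduncle, the suspected route, through the full ipsilateral parabrachial nucleus, including its external lateral portion. With laser power and gain unchanged, she should then image nuclear GFP there, at the injection center and in ventrolateral thalamus. Parabrachial cells resembling the dim thalamic ones fit transsynaptic spread, while those resembling the center suggest infection. This is only a rough guide, based on limited observations.

Recordings from substantially infected mice should be excluded. For the others, she should log any trace infection and ask whether indicator expression tracks it. Future injections should be small and dorsal. Until parabrachial delivery is excluded and retrograde tracing from reuniens confirms the connection, her summary should call the recorded cells' input unresolved.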